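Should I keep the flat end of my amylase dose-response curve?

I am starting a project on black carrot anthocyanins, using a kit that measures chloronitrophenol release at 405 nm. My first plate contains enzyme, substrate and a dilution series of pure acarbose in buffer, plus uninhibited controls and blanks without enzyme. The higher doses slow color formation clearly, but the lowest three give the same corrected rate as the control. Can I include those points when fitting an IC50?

Keep them, because those doses are simply too low to inhibit measurably. Control-like rates become suspect when the wells contain black carrot preparations, which can raise the apparent product signal and mask inhibition despite blanking. Your plate holds only colorless acarbose as its inhibitor, so it needs no calorimetric confirmation. Express each corrected slope as a percentage of the control, then fit a four-parameter logistic curve against log concentration. Experience with the pigments differs between labs, so when you eventually add yours, check any null result with a non-optical rate measurement.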